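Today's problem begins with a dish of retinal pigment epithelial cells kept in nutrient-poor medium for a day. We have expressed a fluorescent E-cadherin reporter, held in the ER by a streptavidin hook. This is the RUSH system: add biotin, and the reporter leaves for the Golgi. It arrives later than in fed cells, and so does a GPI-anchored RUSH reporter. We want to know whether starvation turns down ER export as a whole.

Think about when your clock started. It started at the pipette, so you timed biotin uptake, unhooking and transport together. If starvation slows either of the first two, ten more RUSH cargoes could all mislead you in the same way. You need assays that start differently.

First, prepare fed, two-hour-starved and 24-hour-starved cells for every assay. The brief starvation checks that each can detect slowing.

Second, alongside RUSH, use a fluorescent secretory cargo fused to self-aggregating mutant FKBP. Dissolve its aggregates with 50 µM of the synthetic ligand SLF. Deliver each trigger in that dish's own medium, so that you don't refeed the cells.

Third, include something you never have to release. Knock a SNAP-tag into the ERGIC-53 locus, label it, and image every few seconds under inclined illumination. Track new peripheral puncta, align them at appearance, and compare their initial intensity slopes. Because ERGIC-53 recycles, this is a proxy for export.

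Fourth, for the released cargoes, record Golgi intensity G about every minute until it peaks. Use a Golgi marker, since starvation fragments the organelle. Fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), adding a lag if the residuals demand it. The half-time is ln(2)/k.

Fifth, start with about 20 cells per condition and three independent experiments. Give each assay its own starved-to-fed ratio and confidence interval.

Now, you may claim general slowing only if all three assays agree. After long starvation, the other two can look normal while RUSH still lags. Call that a cargo-specific or assay-specific effect. Its cause is unsettled, and the evidence for recovery is narrow, so run your own time course. And please don't offer COPII levels or exit-site counts as confirmation. Both can fall while transport recovers.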